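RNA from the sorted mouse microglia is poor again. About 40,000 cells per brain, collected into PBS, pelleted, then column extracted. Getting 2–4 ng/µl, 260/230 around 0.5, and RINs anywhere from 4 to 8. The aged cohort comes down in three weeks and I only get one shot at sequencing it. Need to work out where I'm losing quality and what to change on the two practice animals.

My best bet is that you're losing RNA between sorting and lysis, because so few cells pellet poorly and get damaged in plain PBS. Sort straight into lysis buffer.

Your RNA may also be better than it looks. At 2–4 ng/µl, NanoDrop readings are unreliable, trace guanidine can explain the 260/230, and a Nano chip can't give a dependable RIN. Rerun leftover samples on a Bioanalyzer Pico chip first, if you haven't already.

1. For both practice animals, perfuse with ice-cold buffer, keep everything cold and sort promptly, since slow tissue processing is the next suspect. Dounce on ice or, if you need enzymes, add transcription inhibitors to limit artificial activation.

2. Split the first brain between your current method and direct collection into RLT Plus with 1% beta-mercaptoethanol. Keep at least 350 µl of buffer per 100 µl sorted. With a 100 µm nozzle, 40,000 cells bring roughly 120–160 µl. For larger volumes, use three parts TRIzol LS to one part sample.

3. Vortex immediately and freeze on dry ice. Extract with RNeasy Plus Micro, scaling the ethanol to the lysate volume. Add an extra RPE wash, spin dry and elute in 14 µl.

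4. Compare Pico traces. If only direct lysis looks good, collection was the problem. If both are degraded, shorten the prep, add RNase inhibitor during staining and use fresh reagents. Extracting 20 ng of known good RNA alongside will reveal degradation during extraction.

5. Use the second animal as a full rehearsal, ideally with an old mouse, since aged brains bring more myelin debris and autofluorescence. Include a 30% Percoll cleanup and a viability dye.

Aim for consistent RINs of 7 or above and a few nanograms in total. Book a low-input, random-primed total RNA library prep now, because it will usually cope even if some RINs stay near 4. On the day, process small batches with your groups balanced across them.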